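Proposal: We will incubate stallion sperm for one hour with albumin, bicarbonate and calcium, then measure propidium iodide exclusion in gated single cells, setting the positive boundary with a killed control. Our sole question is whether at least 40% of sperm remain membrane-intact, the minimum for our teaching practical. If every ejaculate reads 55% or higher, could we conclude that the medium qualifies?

Review: Weak staining could let dead cells pass as intact, but your killed control addresses that.

I also considered that you judge the whole suspension from the cells admitted by a gate. Such selection distorts a percentage when those excluded are of a particular kind, and here they probably are. Motile sperm agglutinate in capacitating medium while dead ones tend to stay free, so integrity can read 20–30 points low.

To spoil your decision, though, the error would have to lift a failing sample over the threshold. Losing live cells can only pull it down. A reading of 55% means that the true figure is at least about that high, and you ask only whether it reaches 40%. Keep the live stain, and accept the medium if it gives that result.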